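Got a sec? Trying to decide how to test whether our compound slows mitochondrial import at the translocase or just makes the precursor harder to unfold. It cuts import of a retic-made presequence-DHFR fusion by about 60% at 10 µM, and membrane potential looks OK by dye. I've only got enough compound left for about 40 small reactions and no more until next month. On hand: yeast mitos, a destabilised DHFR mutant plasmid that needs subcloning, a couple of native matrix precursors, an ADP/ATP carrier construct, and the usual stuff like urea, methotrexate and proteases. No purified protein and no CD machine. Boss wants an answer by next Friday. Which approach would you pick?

I'd compare the same DHFR fusion with and without urea denaturation, backed up by your native precursors. It needs no cloning, takes a couple of days, and tests whether inhibition requires a folded precursor. If the compound stabilises DHFR, unfolding it first should largely remove the inhibition, whereas a block in the import machinery should persist. Skip the mutant, since subcloning eats your week and the compound might stabilise it too.

Precipitate the translation with ammonium sulfate, dissolve it in 8 M urea with 10 mM DTT, and dilute it at least 20-fold directly into mitochondria preincubated with compound. Match the final urea and solvent in all tubes. Work out the conditions without compound first, because unfolded precursor can import fast and a plateau would look like rescue. Try 1, 3 and 6 minutes at 20 to 25 °C, scoring protease-protected mature protein. Use 1 µM methotrexate as the control, which should block the folded fusion much more than the denatured one. If it blocks both equally, DHFR is refolding before import, so rely on the other tests.

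With a strong presequence such as Su9 or Oxa1, precipitation and urea can instead lower import, probably by stripping off lysate targeting factors. Rescue could then also mean that the compound acts on those factors or their receptor, so confirm it with the tests below. Compare each preparation with its own solvent control, and if the denatured signal is too weak in the pilot, spend its share of compound on the native precursors, kept in untreated lysate.

Spend 12 reactions on folded versus denatured precursor at two linear time points in three repeats. Use six on your two native matrix precursors and three on the carrier. If the native precursors are inhibited too, DHFR stabilisation is an unlikely explanation. A spared carrier then points towards TIM23 or its motor, while an inhibited one suggests TOM or energetics.

Put another six into limited proteinase K digestion of the fusion without mitochondria, again with methotrexate as the positive control. A protected DHFR fragment of about 21 kDa supports stabilisation, provided the compound doesn't also protect an unrelated precursor. That leaves 13 for repeats.

If everything is inhibited, check that your dye detects partial depolarisation with a CCCP titration before blaming the translocase. By Friday you should be able to say whether the effect depends on folding, though naming the target will take longer.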